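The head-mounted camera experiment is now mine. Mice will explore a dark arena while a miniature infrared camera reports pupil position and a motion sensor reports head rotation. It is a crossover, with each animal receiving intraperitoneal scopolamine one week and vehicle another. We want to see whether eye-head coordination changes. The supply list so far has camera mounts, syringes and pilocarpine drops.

That list needs brimonidine 0.2%/timolol 0.5%. Scopolamine blocks the muscarinic receptors through which pilocarpine shrinks the pupil, so on drug days the pupil will probably be too wide to track. Brimonidine works on the opposing muscle, cutting noradrenaline release to the dilator. I will put both preparations in the filmed eye on drug and vehicle days alike, so that only the injection differs. The benefit rests on reported experience, so I will first check tracking in darkness under scopolamine, using the smallest effective dose and watching for sedation.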